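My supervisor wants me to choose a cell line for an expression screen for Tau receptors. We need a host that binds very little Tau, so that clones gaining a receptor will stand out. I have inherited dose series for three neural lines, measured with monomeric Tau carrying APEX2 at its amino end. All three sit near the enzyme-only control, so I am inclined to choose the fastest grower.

I cannot call any of these lines a nonbinder yet. APEX2 at that end can eliminate Tau's surface binding even though the heparin-binding repeats remain, probably by hiding an N-terminal contact region. The whole screen could then come up empty.

Before choosing, I will make C-terminally tagged Tau and run equimolar dose series of both fusions, subtracting free APEX2 at each dose. Evidence across cell lines is thin, so I will test all three. Any line with rising net binding is out. If both curves stay flat, I will confirm with untagged Tau.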